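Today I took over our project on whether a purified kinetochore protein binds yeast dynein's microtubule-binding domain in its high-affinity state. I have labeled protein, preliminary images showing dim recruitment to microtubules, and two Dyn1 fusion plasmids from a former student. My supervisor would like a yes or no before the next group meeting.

I need both plasmids sequenced before trusting dim images, since four residues flip the stalk register. If either spans 3015–3309, it behaves as weak 89:82 and could be concealing some recruitment, so it becomes my comparison.

I'll build 3097–3220 straight onto seryl-tRNA synthetase's coiled coil, using 23 outgoing and 29 returning residues. That should bind microtubules around nine times tighter, a rough estimate I'll check by titration. Should the stalk matter, I'll use 3019–3309 (85:82), form the K3077C/A3250C disulfide and leave reductants out.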